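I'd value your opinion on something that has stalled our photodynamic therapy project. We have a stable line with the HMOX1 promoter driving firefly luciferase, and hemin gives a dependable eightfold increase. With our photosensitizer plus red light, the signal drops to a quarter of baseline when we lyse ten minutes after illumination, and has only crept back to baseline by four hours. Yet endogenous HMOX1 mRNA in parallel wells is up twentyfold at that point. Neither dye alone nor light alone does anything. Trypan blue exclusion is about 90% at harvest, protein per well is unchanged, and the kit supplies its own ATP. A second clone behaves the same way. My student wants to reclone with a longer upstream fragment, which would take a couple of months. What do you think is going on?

My best bet is that the photodynamic treatment is destroying the luciferase protein while the promoter works normally. A 75% loss in ten minutes is too fast for transcriptional shutoff, and firefly luciferase is readily inactivated by oxidation, which trypan blue and total protein won't reveal. Stress can also stall translation through eIF2α phosphorylation, delaying its replacement. I'd hold off recloning.

1. Measure luciferase mRNA in your existing four-hour samples, with DNase treatment and a no-RT control. Strong induction would show that the promoter fragment is adequate.
2. Treat cells expressing constitutive firefly luciferase identically. The same rapid drop would confirm an effect independent of the promoter. Illuminating untreated lysate with and without dye tests for direct damage, and mixing treated and untreated lysates will check for an inhibitor carried into the assay.
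3. Extend the time course to 8, 12 and 24 hours, with a lower light dose alongside, and blot for HO-1. High mRNA with little new protein suggests stalled translation. Recheck viability late, since trypan blue misses cells committed to dying.

Harvest under dim light, because retained photosensitizer can keep damaging luciferase in the lysate.

If induction appears later, use that time point only if the constitutive control's activity has recovered relative to its mRNA. Otherwise, use qPCR as your readout, especially to compare doses or photosensitizers, since the most damaging treatment could look like the weakest inducer. A longer fragment is justified only if luciferase mRNA stays flat while endogenous HMOX1 rises, and the good hemin response makes that less likely.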